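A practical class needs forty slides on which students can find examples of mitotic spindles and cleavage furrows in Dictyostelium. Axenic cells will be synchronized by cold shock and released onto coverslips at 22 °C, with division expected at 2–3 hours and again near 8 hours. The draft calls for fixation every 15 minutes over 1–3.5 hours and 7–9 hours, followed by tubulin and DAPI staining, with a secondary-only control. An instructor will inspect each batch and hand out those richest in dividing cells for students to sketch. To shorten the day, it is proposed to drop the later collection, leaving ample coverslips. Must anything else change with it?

What the students need is a supply of recognizable spindles and furrows, and those look essentially the same whichever round of division produced them. The collection near eight hours would matter if the class were measuring cycle length or the decay of synchrony. For sketching, it only offers another chance to catch the same structures, probably with the cells less well synchronized.

The main thing you give up is a fallback if the first wave comes late. Recovery from cold can vary, but sampling from 1 to 3.5 hours already allows an hour before the expected window and half an hour after it. Synchrony is also imperfect, so a modestly delayed peak should still leave dividing cells in the last batches. If synchronization failed badly, the later collection would be unlikely to offer a rich harvest either.

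Mitosis and cleavage each take only minutes in Dictyostelium, so an individual cell could pass through a stage between fixations. Across a population dividing over an hour or so, however, eleven time points should catch both stages. Each coverslip carries thousands of cells, and even a few percent in division gives a student plenty to find. The instructor's inspection means nobody has to predict the best time in advance, and you have ample coverslips left to supply the forty slides.

Cold does disturb microtubules, which might seem to favor the later samples, but they regrow quickly on warming, and cells dividing two hours after release have had time to recover. Any poor early batches would simply be passed over. Tubulin and DAPI will show spindles and separating chromosomes, while furrows can be recognized from the pinched outline between daughter nuclei. Neither that staining nor the secondary-only control depends on the later time points, and the early cells are fixed before the omitted work would even have begun.

Drop the 7–9 hour collection and keep the rest as drafted. Nothing else needs to change with it.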